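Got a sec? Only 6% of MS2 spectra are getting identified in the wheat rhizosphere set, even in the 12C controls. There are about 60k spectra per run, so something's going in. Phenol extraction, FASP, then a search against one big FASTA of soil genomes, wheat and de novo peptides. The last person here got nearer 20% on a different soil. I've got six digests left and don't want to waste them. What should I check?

My first bet is the oversized database, which raises the score needed to pass 1% FDR and may still miss your soil's organisms. Next come humic contamination or low peptide load, then poor digestion. A count of 60k doesn't prove there are peptides, because the instrument will happily fragment background. Hold the six digests while you check the existing files.

1. Search one 12C control against just wheat and contaminants, and separately against your confident de novo peptides. If many spectra gain convincing matches that the big search lost, size is the problem. Use a matched metagenome if you have one, or restrict the genomes to genera supported by 16S or de novo data, keeping decoys throughout. Filter the de novo entries before searching too (for Casanovo, start above 0.99 and retune for your soil), since wrong same-mass variants can displace real peptides while still counting as identifications. Rescore with Percolator or MS2Rescore.
2. Run the previous person's raw file through your pipeline. A drop to about 6% points to your settings or database. For high-resolution spectra, try 10 ppm precursor and 0.02 Da fragment tolerances, but use about 0.5 Da for ion trap fragments.
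3. Look at the raw data. Plenty of clean fragment ladders and high de novo scores suggest a search problem. A broad hump, mostly singly charged ions or repeats 44 Da apart suggest humics or PEG. Clean up with SCX or SP2, since C18 retains both, and select only charges 2 to 5. If the signal is simply weak, load more, aiming for 0.5 to 1 µg and remembering that humics inflate colorimetric assays.
4. Try semitryptic and open searches. More than about 25% missed cleavages suggests redigesting with trypsin at 1:50 overnight. A frequent +43 Da shift means carbamylation from the FASP urea, which you can add as a variable modification.

If that's inconclusive, inject a HeLa or similar standard to check the instrument, then run part of one digest before and after cleanup. Failing that, fractionate at high pH or re-extract. Soils vary enough that 10% could be respectable here.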